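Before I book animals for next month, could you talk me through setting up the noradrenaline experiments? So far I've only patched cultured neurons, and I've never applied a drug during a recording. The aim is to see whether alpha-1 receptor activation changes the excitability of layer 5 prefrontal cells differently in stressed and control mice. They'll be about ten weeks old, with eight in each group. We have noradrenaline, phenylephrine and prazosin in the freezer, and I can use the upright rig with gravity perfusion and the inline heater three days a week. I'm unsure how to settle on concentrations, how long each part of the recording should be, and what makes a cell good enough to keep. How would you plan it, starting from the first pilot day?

I'd use phenylephrine for the main comparison, since noradrenaline also activates alpha-2 and beta receptors. Start at 10 µM, and book four to six extra mice for pilots.

Spend the first two or three days getting healthy slices and stable 30-minute recordings. Cut 300 µm coronal slices, ideally with NMDG recovery, and record prelimbic pyramidal cells at 32 °C using potassium gluconate internal and 3 to 5 MΩ pipettes. Unlike in culture, you need positive pressure all the way through the tissue. Match both lines at 2 to 3 mL/min, time solution arrival with dye, and practise switching between two reservoirs of ACSF, which also reveals drift in excitability.

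Next, try 3, 10 and 30 µM phenylephrine and choose a reliable but submaximal concentration, so stress can shift the response either way. Make it fresh daily and protect it from light. For each cell:

- Allow five minutes to settle after break-in.
- Record five minutes of baseline, repeating a step that evokes about five spikes every 20 seconds.
- Apply drug for five to ten minutes.
- Wash for 15 minutes, accepting that recovery may be partial.
- End each phase with 500 ms steps from about -100 to 400 pA, from the same membrane potential.

Keep cells that initially rest below about -60 mV, have overshooting spikes, and hold access under 25 MΩ with less than 20% change. Never exclude one for failing to respond. Note the voltage sag too, because layer 5 subtypes respond differently to modulators.

Confirm the receptor in separate slices with 1 µM prazosin applied ten minutes beforehand, using dedicated tubing because it sticks. Add glutamate and GABA-A blockers throughout if you want intrinsic effects alone.

At one mouse per rig day, sixteen will take about six weeks, so stagger the stress to match age and delay to recording. Interleave groups, work blind, and aim for three or four cells per mouse, one per slice. Compare the change in spike count with cells nested within mouse.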